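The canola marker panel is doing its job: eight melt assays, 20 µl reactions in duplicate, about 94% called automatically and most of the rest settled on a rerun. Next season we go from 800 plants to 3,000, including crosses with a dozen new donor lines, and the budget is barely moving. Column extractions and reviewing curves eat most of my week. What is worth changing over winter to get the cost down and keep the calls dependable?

I would drop routine duplicates, halve the reactions to 10 µl and replace columns with a plate-based crude prep. With all eight markers, you currently run 12,800 reactions totalling 256 ml. Single 10 µl reactions on 3,000 plants come to 24,000 and 240 ml, so master mix use stays about level before reruns, although plate numbers nearly double.

Check the new donors first, because they are the biggest threat to dependable calls. Run every assay on each donor, your recurrent parents and their F1s or 1:1 DNA mixes. Primer-site variants can weaken or hide an allele, so flag any F1 whose curve leans towards a homozygote compared with your usual heterozygotes. Differences between canola's A and C genome copies can also mimic heterozygotes. Sequence anything odd using outside primers, and redesign with both primers clear of variants, since even a 5′ mismatch can sometimes skew amplification. Confirm that linked markers actually distinguish the parents in each cross.

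For extraction, start with a 2 mm punch of young leaf in 50 µl of 25 mM NaOH and 0.2 mM EDTA. Heat at 95 °C for 10 to 20 minutes, neutralise with 50 µl of 40 mM Tris-HCl, and test 1:5 and 1:20 dilutions. Compare the whole new workflow blind against the old on about 200 plants, aiming for at least 99% agreement and under 10% reruns. If an assay struggles, shorten its amplicon or use magnetic bead preps.

To cut review time, fix the analysis settings for each marker and put all three genotypes, prepared the same way, plus a blank on each plate. Glance at the clusters, then send late or low-confidence wells straight to a rerun. Repeat a random 5% to track errors, and confirm plants chosen for crossing from fresh tissue. If you are selecting, run the most decisive markers first: two unlinked markers that each reject half leave only 750 plants for the other six.

Before investing the winter, get a quote for outsourced KASP genotyping from leaf discs. At 24,000 data points it may be cheaper once your time is counted, particularly if you only have a 96-well cycler, provided results arrive before crossing.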